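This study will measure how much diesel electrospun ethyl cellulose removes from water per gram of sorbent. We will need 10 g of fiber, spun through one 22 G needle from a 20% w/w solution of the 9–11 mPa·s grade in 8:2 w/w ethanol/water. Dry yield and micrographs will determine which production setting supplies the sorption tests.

Yield and porosity data arise from a jet that can falter at 10–30 mL/h yet runs steadily at 150 in short runs. Stopping at the first instability would therefore miss porous, though thicker and somewhat weaker, fibers made over 100 times faster than at 1 mL/h.

We will spin downward in a fume hood (15 kV, 20 cm, about 25 °C, 40% humidity), completing ten minutes each at 1, 30 and 150 mL/h. We will select 150 if it steadily gives separate, bead-free fibers containing roughly 80% of the polymer fed.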